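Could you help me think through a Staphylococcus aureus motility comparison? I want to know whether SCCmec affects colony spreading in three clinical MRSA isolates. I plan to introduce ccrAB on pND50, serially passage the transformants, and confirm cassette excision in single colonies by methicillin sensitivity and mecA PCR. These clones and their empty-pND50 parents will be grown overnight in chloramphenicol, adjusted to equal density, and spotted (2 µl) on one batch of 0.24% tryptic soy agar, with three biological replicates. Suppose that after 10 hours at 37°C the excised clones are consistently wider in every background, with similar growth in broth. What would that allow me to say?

You could say that SCCmec restrains colony spreading in these three isolates under your assay conditions. Removing it increases spreading in each background, and the matched inocula, shared agar batch and similar broth growth make a simple growth or plating difference an unlikely explanation.

The excised clones also received ccrAB, which the controls did not, so it is natural to ask whether the recombinases themselves could widen colonies. To do so, they would have to increase surfactant production or otherwise ease movement across the agar in all three backgrounds. CcrA and CcrB are site-specific recombinases that act at the cassette's attachment sites, with no evident route to either effect. Any burden from expressing them would tend to make colonies smaller, and your growth comparison suggests little burden anyway. Cassette loss is much the better explanation.

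Report the increase in diameter for each isolate against its own parent, with the variation across biological replicates. The conclusion applies to the cassette as a whole, since excision removes mecA and its neighbours together.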